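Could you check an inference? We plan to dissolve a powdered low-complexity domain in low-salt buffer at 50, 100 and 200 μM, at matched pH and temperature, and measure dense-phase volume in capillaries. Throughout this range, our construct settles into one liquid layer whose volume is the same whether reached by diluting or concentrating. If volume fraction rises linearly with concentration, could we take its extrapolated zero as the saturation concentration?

You are loading a self-associating material heavily, and such materials can give dwindling returns when they get caught in unproductive states. Nanopore sensors, for example, yield fewer usable signals when overloaded with greasy peptides, possibly because these stick.

The equivalent here would be arrested droplet growth. Concentrated TDP-43 low-complexity domain can stall as tiny, nonfusing droplets, looking deceptively close to saturation and growing cloudier on dilution. But that requires a sample stuck short of equilibrium. Yours coalesces completely and reaches the same state from either direction, even at 200 μM.

So yes, the ordinary lever rule applies. Volume fraction equals (C − Csat)/(Cdense − Csat), where C is total concentration, Csat is saturation concentration and Cdense is concentration in the layer. Run the series as planned, fit the line, and report its intercept on the concentration axis as Csat.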